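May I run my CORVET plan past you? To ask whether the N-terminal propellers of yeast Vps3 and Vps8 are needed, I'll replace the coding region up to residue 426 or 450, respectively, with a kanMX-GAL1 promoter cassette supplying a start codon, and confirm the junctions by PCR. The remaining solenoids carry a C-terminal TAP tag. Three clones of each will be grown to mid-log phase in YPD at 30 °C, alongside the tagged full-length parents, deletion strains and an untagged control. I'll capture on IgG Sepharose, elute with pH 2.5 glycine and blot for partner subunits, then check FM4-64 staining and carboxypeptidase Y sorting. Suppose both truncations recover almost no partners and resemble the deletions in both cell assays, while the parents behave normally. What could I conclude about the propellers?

The interpretation depends on the truncated proteins being present. Each cassette replaces the start of the gene and puts the remainder under the GAL1 promoter, which needs galactose for induction and is strongly repressed by glucose. YPD contains 2% glucose, so both truncations will be essentially switched off, while the full-length parents continue to express from their native promoters. Leaky transcription is unlikely to supply normal amounts, and any protein from a galactose preculture would be diluted during growth. Correct PCR junctions and three agreeing clones would not reveal this problem.

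A second possibility is that the solenoids are unstable without their propellers. That could also mimic a deletion, but it can only be assessed once they are being made. Repression alone predicts the missing partners, abnormal FM4-64 staining and carboxypeptidase Y missorting.

Nothing could therefore be concluded about the propellers from this result, because the strains would be effective nulls whether or not those domains matter. The best remedy is to express the truncations from their native promoters, or from a modest constitutive promoter with matched full-length controls. Alternatively, all strains could be grown in galactose, including GAL1-driven full-length controls, allowing for overexpression that may itself disturb CORVET and HOPS assembly. The TAP tag should be blotted in lysates and eluates to confirm protein of the expected size, and partner recovery normalised to captured bait. Only defects that persist with roughly normal amounts of soluble truncated protein would support a requirement for the propellers.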